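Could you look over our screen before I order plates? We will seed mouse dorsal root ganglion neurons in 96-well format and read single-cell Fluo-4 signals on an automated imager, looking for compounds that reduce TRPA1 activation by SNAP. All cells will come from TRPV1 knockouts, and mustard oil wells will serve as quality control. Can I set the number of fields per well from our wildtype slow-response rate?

Run a pilot plate first, because you may have almost no signal to inhibit. TRPV1 deletion can nearly erase TRPA1 responses to SNAP while mustard oil wells still pass. Compare responder counts and amplitudes in knockouts, untreated wildtype cells and wildtype cells given 1 µM BCTC three minutes beforehand. If only deletion removes slow responses, suspect impaired TRPA1, test for recovery after PKA and PLC sensitization, and screen under acute blockade instead. Evidence for this loss is limited, and findings vary across labs and agonists, so let your plate decide.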